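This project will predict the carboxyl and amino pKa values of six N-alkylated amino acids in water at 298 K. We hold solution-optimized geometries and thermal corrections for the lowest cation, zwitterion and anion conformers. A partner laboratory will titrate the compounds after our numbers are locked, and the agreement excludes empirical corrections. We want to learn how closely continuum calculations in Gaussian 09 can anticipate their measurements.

A quick IEF-PCM calculation with UAKS cavities would probably make these groups look too weakly acidic, by as much as a couple of units. The bias appears to depend on how the model handles electron density lying outside the cavity.

Our primary model will therefore be D-PCM with explicit compensation for that charge, which should lower root-mean-square error by around 0.5–1 unit. Single points will specify `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed by `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Any job whose output lacks compensation will be rerun, since the improvement depends on it. Cavitation, dispersion and repulsion must also be present. We will not enlarge the basis, which tends to push predictions upward.

Water and hydronium will pass through the same workflow. With thermal corrections added and all species at 1 M, the free energy of proton transfer to water, in kcal/mol, gives pKa = ΔG/1.364 − 1.74.

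Transfer to modified amino acids is unproven. Before locking predictions, we will compare both solvent models on sarcosine and proline, examining signed errors separately for each ionizing group.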